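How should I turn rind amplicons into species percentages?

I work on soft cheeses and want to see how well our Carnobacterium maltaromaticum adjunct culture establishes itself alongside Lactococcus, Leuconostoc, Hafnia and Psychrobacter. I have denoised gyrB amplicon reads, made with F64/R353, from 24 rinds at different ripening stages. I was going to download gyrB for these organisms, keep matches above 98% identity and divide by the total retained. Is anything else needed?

Yes, add parE to your references and count it. These primers amplify that paralogue in Firmicutes, and it typically accounts for 70–95% of Carnobacterium reads. Hafnia and Psychrobacter give only gyrB. Your plan would shrink the adjunct's count 3- to 20-fold, so successful establishment could look like failure.

Collect both genes from several genomes per species, trim them to the amplicon and assign reads against the combined set. Derive cutoffs from those references, because 98% can exclude strains of the same species.

For each rind, add a species' gyrB and parE reads and divide by all reads from both genes. Leave the sum unhalved, as it does not tend to overstate species that mostly yield parE. Check that each species' parE fraction stays fairly steady between rinds, and investigate large swings for low counts or misassignment.

Support for this approach is limited, so test it on your cheese with a mock community and qPCR for the adjunct. Even after summing, Lactococcus can read high and Leuconostoc low. Add 16S if your rinds may hold unfamiliar genera.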